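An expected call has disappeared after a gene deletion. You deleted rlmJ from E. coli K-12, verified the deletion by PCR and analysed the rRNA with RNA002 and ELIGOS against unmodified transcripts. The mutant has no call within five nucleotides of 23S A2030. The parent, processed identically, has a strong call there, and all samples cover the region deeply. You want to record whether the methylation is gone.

The likely explanation is the straightforward one: deleting rlmJ has removed m6A2030.

A missing call misleads when coverage is poor or when that particular site gives no call even in wild type, as normally happens at the other 23S m6A, A1618. Here the parent is called at the very position in question and coverage is deep, so neither problem applies. Continue with the usual knockout validation.

1. Record A2030 as a candidate loss consistent with the deletion.
2. Read the error rates from your existing output. A mutant rate matching the unmodified transcript supports loss. An intermediate rate suggests partial modification, while a parental rate suggests that the call merely slipped under the threshold.
3. Confirm with SELECT or oligonucleotide mass spectrometry, ideally including a complemented strain, because basecalling errors are only semiquantitative.

Laboratories do not all obtain the same detection pattern, so recheck the parental call whenever you change the kit or software. For this run, the parent has already answered that question.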